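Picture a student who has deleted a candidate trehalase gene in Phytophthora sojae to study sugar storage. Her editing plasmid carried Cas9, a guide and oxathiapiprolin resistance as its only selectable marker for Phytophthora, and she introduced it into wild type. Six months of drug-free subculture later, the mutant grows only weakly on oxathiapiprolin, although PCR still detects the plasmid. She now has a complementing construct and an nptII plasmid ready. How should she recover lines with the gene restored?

Most of you would transform the protoplasts and select on G418, and you would be right.

Recall when a recipient's history causes trouble. If it already carries nptII, and that copy is only partly silent, cells can survive G418 without receiving anything new. Before selecting such a mutant on G418 again, you need complete loss of resistance and transcript, although the DNA can stay.

Now look at her first marker. It conferred oxathiapiprolin resistance, which offers no protection against G418, however strongly or weakly it is expressed. She is using nptII for the first time, so there is nothing to gain by waiting for the old resistance to disappear.

She should select at 50 μg/ml G418 with the routine no-plasmid control. Her construct needs synonymous changes at the guide sites, because Cas9 and the guide may still be present. She then purifies colonies through single zoospores, genotypes them and compares trehalase transcript with wild type at the appropriate stage. Once she has expressing lines, she can measure their stored sugars.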